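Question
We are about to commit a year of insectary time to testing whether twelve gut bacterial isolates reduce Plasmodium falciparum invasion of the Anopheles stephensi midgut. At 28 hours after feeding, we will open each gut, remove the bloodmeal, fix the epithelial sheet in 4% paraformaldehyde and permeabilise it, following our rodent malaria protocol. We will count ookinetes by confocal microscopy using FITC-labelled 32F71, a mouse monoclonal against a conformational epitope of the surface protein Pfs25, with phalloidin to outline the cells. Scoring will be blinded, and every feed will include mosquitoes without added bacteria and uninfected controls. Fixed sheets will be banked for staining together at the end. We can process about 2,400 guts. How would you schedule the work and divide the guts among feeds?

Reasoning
The arithmetic is manageable, but banking means that I would learn whether the assay works only after spending the year. What could leave me with unreadable guts?

The rodent parasite develops on a different schedule, but from what I know of P. falciparum, 28 hours falls within its invasion window, so I would keep that time. Residual bloodmeal parasites could pass for invaders, but confocal sections with phalloidin should let me place them relative to the epithelium. Infection intensity will vary greatly between feeds, which I can handle by comparing within each feed.

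The fixation is harder to dismiss. The antibody needs a folded epitope, and formaldehyde modifies and crosslinks proteins, as it will here before the antibody ever arrives. Success with a rodent parasite says nothing about this antibody on Pfs25. I do not know that the epitope is lost, but it is a real risk, and months of storage could add to it. Uninfected controls would look properly blank either way. Worse, partial loss could give plausible low counts, while complete loss would resemble failed feeds.

So I would first spend about 120 guts from well-infected pilot feeds, comparing the planned protocol with antibody applied to live, opened sheets before fixation. Live staining may miss sheltered parasites, but it should reveal whether the accessible ones vanish when fixation comes first. If they do, I would switch to a fixation or antibody shown to detect ookinetes inside the epithelium before starting the screen.

That leaves 2,280 guts for twelve independent feeds of 190. Each feed would carry six isolates at 25 guts each, 35 infected controls without added bacteria and five uninfected guts. Reshuffling the isolates between pairs of feeds gives each one six feeds and 150 guts, with feed treated as a block. I am fairly confident that this will reveal large reductions, though modest ones may escape.

I will run the staining pilot in the first month, then feed roughly every three weeks, staining and scoring each batch before the next instead of banking it.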